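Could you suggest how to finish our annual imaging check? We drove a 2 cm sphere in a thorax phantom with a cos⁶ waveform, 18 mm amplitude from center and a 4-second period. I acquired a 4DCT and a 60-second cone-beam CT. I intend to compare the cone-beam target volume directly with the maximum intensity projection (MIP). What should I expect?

Go ahead with the direct comparison. Contours of such a target collapse to near its static size when a roughly 6-second scan meets exhale-weighted motion of 15 mm amplitude or more, because few projections capture the inhale positions. Your scan lasted 60 seconds, so fifteen breaths spread those positions across many angles.

Register on the phantom body, threshold at −600 HU and clean up artifacts in a fixed lung window. The MIP should approach πd³/6 + πd²A/2, or 15.5 cc for your diameter and amplitude. Expect cone-beam agreement within about 1 cc.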